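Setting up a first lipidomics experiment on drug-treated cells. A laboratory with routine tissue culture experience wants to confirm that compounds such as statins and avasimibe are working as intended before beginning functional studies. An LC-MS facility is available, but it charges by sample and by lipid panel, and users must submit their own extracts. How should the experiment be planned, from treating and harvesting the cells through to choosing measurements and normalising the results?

Order one targeted panel covering free cholesterol and cholesteryl esters, ideally with lathosterol and desmosterol. Avasimibe should lower the esters, while statins should lower the precursors, often with little change in cholesterol itself. Check coverage and solvent requirements first, because general panels often miss sterols. Add ceramide and hexosylceramide for the vehicle and avasimibe samples, since avasimibe can also suppress glucosylceramide synthase, at least in activated T cells.

Treat about one million cells per sample for 24 hours with vehicle (0.1% DMSO), 1 µM atorvastatin or 2 to 5 µM avasimibe, after checking viability. Four independent experiments make twelve samples, plus an extraction blank and a pooled quality control. Keep confluence and serum lot constant. Lipoprotein-deficient serum sharpens statin responses but depletes esters, so it needs a separate arm and control.

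Wash twice with cold PBS, scrape and reserve a tenth for a BCA assay. Add deuterated standards for each lipid class, then extract in glass with MTBE, methanol and aqueous sample at 10:3:2.5. Dry the upper phase under nitrogen and store at −80°C.

Normalise to internal standards and then protein, and report the percentage of cholesterol esterified, comparing each drug with its matched vehicle. Submit one control extract first to confirm that the lipids are abundant enough to show a fall. If avasimibe consistently lowers the hexosylceramide/ceramide ratio, separate its two effects in your functional studies using pactimibe for esterification and eliglustat for the synthase.

If precursors cost extra, qPCR showing HMGCR and LDLR induction is a cheap, indirect statin check.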